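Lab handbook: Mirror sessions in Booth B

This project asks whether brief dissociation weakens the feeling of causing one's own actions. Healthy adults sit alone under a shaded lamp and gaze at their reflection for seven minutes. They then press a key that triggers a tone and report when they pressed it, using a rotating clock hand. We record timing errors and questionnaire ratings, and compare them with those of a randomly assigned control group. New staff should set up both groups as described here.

1. **Have the controls read.** This choice matters most. Display a neutral article on fresco painting with the same booth, lamp and duration, and say, "Please read this article until I ask you to stop." Do not substitute a nature film. Solitary, passive viewing in dim light raises depersonalization/derealization (DPDR) in average and high dissociators, and could hide very roughly half of the agency effect. Any film belongs in an extra arm.

2. **Collect trait dissociation on another day.** The induction then cannot color the answers.

3. **Score DPDR and absorption separately at baseline, after the seven minutes, and after the clock task.** In average and high dissociators, expect absorption to rise in every arm, but DPDR mainly with mirror or film. Low dissociators may report no DPDR change.

4. **Start the clock task immediately and keep it short.** The state can fade within about ten minutes. There is no need to warn of facial illusions beforehand, as this does not reliably strengthen it.

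5. **Fit condition × time × trait, allowing for repeated measures.** Contrast reading with all inducing arms, then film with mirror if both were run. This treats the film as the mild induction it is.

6. **Inspect the readers' own change at low, average and high trait levels.** If their DPDR rises, both groups were dissociated, and a null difference cannot show that agency is unaffected.

7. **Add an agency questionnaire.** A larger shift of the perceived keypress toward the tone indicates more implicit agency, but self-reports can diverge from it. High dissociators may report reduced agency even after reading.

Never skip step 6. Reading has had little testing as a control, the evidence on implicit agency is modest, and this procedure is not established for patients or for films with an active task.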